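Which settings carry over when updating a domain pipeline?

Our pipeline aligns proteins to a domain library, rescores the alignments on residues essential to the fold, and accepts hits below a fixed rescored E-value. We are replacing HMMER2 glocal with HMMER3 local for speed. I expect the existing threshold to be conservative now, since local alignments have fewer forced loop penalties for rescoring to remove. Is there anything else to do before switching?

Your rescored values come only from alignments that the search chose to report. HMMER3 reports prefiltered, high-scoring fragments, while glocal HMMER2 also reports many poor full-length matches. That selection probably helps explain why the effect runs against your expectation: HMMER3's wrong-superfamily hits look more significant after rescoring. The score statistics also differ, and the cause is unsettled.

Your old threshold will therefore probably admit a larger share of reported false hits. Replace it as follows.

1. Search and rescore proteins of known structural superfamily with each program.
2. Call a hit negative if its model is outside the full set belonging to that superfamily.
3. Plot, per program, the fraction of reported negatives passing each rescored E-value.
4. Read off the HMMER3 threshold at the rate you want, then check sensitivity and false-hit counts on superfamilies you kept aside.

Matching your old rate may take a threshold 100 to 1,000 times smaller. That factor is not widely tested, so trust your plot, and redraw it whenever versions, libraries, filters or reporting limits change.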